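A hasty reader of fly wing stainings would say that overactive growth signalling inhibits the gene regulator Yorkie, because two of its target products decline. Yet Yorkie's own activity shows no detectable drop. A cell-death response may lower both products separately. Any downstream readout can be moved by a treatment acting beyond the process of interest.

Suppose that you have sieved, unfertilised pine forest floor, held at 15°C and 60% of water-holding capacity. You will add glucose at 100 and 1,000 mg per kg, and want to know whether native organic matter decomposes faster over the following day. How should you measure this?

The customary readout, native CO₂, also lies downstream. Decomposition corresponds to Yorkie's activity, and respiration to making its products. Microbes given sugar probably burn it instead of soil carbon while still dismantling organic matter for nitrogen, so decomposition could read low.

In spruce soil, glucose can depress native respiration while multiplying gross nitrogen mineralisation, so CO₂ alone may point the wrong way. In pine this is a suspicion, to be checked as follows.

1. Give gas jars ¹³C-glucose or water, and partition the CO₂ at 4 and 24 hours.
2. Give three matching jar sets the same treatments plus ¹⁵NH₄Cl (3 mg N per kg, 99 atom%).
3. Extract in 1 M KCl at 0, 4 and 24 hours, and calculate gross mineralisation from ammonium amount and label dilution.
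4. Report each flux as amended minus control. If they diverge, report decoupling, and do not claim slower decomposition.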